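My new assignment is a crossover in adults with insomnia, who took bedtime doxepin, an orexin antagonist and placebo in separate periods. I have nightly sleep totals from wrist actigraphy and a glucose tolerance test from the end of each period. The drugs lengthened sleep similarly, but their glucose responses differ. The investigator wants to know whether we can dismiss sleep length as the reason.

What does the watch actually detect? It senses movement, so someone lying awake and sedated can pass for asleep. If doxepin causes more of that, the matching totals hide unequal sleep, even after I subtract placebo.

I don't know how large that error is in these people. I'll ask for polysomnography, including EEG/EMG, in a subset under all three treatments at the same doses and bedtime. Then I'll compare the drugs on total and NREM sleep. Unless the confidence intervals exclude gaps that matter relative to the gain, I'll answer that sleep length remains a candidate.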